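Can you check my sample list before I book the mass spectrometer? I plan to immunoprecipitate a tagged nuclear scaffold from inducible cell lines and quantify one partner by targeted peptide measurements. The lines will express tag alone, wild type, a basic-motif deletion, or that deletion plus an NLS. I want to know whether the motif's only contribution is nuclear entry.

Add a line with alanine at the third position of the motif's four-residue core, the site importin relies on least, and no extra NLS. Rescue can mask a motif's importance, whichever detector follows the IP. For tagged VIN3 and VAL1 overexpressed in HEK293T cells, it restores co-IP although a nuclear point mutant loses most or all association. To check your scaffold, confirm by imaging that the new mutant is nuclear, then compare partner recovery at matched expression and input. Treat normal recovery as inconclusive, and follow any clear loss with a direct binding experiment.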